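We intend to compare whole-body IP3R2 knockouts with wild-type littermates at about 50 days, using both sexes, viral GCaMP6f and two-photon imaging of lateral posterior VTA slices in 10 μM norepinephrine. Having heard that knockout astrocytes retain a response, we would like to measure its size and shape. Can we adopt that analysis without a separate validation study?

Yes, the analysis is workable for exactly this preparation. You must still confirm that your wild types respond, since that outcome differs between laboratories. If they do not, use hippocampal slices as a positive control and attach no meaning to knockout silence.

The steps follow from how the signal forms. Model each soma as F(t) = B[1 + r(t)] + noise, where B is resting brightness and r is the calcium-driven change. The assumed step is that B remains constant during recording.

1. Choosing cells by activity would favor large r. Therefore, pick somata at 820 nm, where calcium does not affect fluorescence.
2. Estimating B and the noise requires drug-free data. At 920 nm, in 1 μM TTX, record three two-minute baselines before applying 10 μM norepinephrine for three minutes.
3. Setting F0 to the pre-drug mean gives F0 ≈ B, so (F − F0)/F0 ≈ r. During a plateau, a sliding F0 would approach B(1 + r) and push the answer toward zero.
4. The drug takes time to arrive, so slices need a common starting point. Use the time at which whole-field fluorescence exceeds its baseline mean by two standard deviations.
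5. To distinguish responses from noise, accept somata that go four standard deviations above their baseline mean in the ensuing minute.
6. That test reduces every sufficiently large r to the same yes. Recover the lost information by comparing responders' maximum r, area under r and trace shape. Leave out peak frequency, which requires separable peaks that knockouts do not reliably provide.

The last step carries most of the genotype effect. Nearly all wild-type somata and around nine tenths of knockout somata can pass the threshold. Yet the former mostly produce large oscillations, whereas the latter maintain a rise with about a third of the height and half the first-minute area.

Adopt the analysis now, image wild types first, and quantify the knockout as a partial loss.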